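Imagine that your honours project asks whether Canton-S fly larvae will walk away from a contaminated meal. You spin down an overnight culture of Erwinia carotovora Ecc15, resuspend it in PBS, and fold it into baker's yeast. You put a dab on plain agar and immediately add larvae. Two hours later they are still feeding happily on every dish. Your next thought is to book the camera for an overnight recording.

Before you book it, change the plate. What lies under the food is part of the stimulus. Your bacteria are in stationary phase, and they seem to need fresh nutrients before they become repellent. Yeast looks nourishing, but it is not enough. We infer this from the effects of substrate and heat killing, as nobody has identified the cues.

So pour LB agar, using 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. Stir 100 µL of bacteria at OD600 200 into half a gram of yeast. Put 100 µL on the LB, put another 100 µL on your old plain agar, and wait half an hour. Now add at least forty rinsed second instars to each, keep them dark, and count at intervals for two and a half hours.

On LB, expect departures within minutes and most larvae gone by the end. On plain agar, expect almost none. Finally, confirm on LB that they stay with clean yeast, killed Ecc15 and equally dense harmless E. coli, and run triplicates on three separate occasions.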